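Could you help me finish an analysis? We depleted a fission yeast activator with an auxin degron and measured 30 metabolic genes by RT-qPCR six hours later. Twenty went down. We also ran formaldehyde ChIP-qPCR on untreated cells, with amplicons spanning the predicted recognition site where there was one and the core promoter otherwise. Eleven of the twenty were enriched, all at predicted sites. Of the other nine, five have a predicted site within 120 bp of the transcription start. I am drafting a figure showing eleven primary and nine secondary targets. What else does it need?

Give those five genes their own category, "possibly direct, binding unconfirmed." Reading ChIP by qPCR still depends on crosslinking and antibody access, so a bound site can show no enrichment. Proximal sites may be especially vulnerable, perhaps because initiation machinery gets in the way. Evidence for that bias comes from a single budding yeast complex, so see whether your assay recovers independently established sites at similar positions.

1. Recheck the other four promoters for motifs, including the beginning of the transcribed region. Those with none can be shown as likely secondary.
2. Look up the five in a good genome-wide ChIP dataset. A sharp peak over the motif makes a gene likely primary, whereas another negative leaves its status unchanged.
3. Mutate each unresolved motif at its native locus, then measure expression with and without auxin. A functional site should lose both activity and sensitivity to depletion.
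4. If you also want evidence of occupancy, and the motif has adjacent pyrimidines, map UV-induced dimers in cells and naked DNA. Look for a difference at the motif that goes away on depletion, bearing in mind that faint footprints can be missed.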